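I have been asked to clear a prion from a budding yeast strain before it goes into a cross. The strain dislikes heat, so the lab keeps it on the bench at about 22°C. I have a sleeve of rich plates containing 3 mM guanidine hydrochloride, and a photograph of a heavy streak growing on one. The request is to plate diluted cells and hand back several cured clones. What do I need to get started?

The bench temperature stands out. A dose of 3 mM is nearly harmless at 30°C, but at 22°C it can stop even wild type from forming colonies. The photograph is little comfort, since streaks cope better than diluted cells.

First I'll ask whether this strain tolerates 30°C. If not, I'll set an incubator as warm as it allows. The evidence is qualitative and gives no safe cold dose, so I must find my own.

I'll spot serial dilutions of my strain and wild type on 0, 0.5, 1, 2 and 3 mM at that temperature, with wild type at 30°C to check the batch. I'll compare colony sizes on the same day, wait for stragglers, and take the highest dose that reliably yields separate colonies.

That dose might be too weak, so I'll passage a prion reporter on it through single colonies and score curing on drug-free plates beside an untreated control. Time without division won't count. If nothing allows both growth and curing, I'll transiently express dominant-negative Hsp104. Bare plates won't tell me that this strain needs Hsp104.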